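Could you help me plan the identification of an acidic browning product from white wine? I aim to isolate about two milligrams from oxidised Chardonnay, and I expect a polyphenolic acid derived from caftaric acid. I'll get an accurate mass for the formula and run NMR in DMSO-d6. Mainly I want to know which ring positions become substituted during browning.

Most people would count the aromatic signals and call every other position substituted. That misleads with salvianolic acid O, where an aromatic and an oxymethine proton stay invisible in DMSO-d6 until D2O reveals them as broad singlets. Your product may or may not follow suit, and whatever hides those signals, the check is the same.

Subtract OH and COOH from your formula's hydrogens. If you see fewer C–H protons than that, add a few microlitres of D2O to the tube and rerun it unchanged. Recount, including broad peaks, before placing any browning linkage.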